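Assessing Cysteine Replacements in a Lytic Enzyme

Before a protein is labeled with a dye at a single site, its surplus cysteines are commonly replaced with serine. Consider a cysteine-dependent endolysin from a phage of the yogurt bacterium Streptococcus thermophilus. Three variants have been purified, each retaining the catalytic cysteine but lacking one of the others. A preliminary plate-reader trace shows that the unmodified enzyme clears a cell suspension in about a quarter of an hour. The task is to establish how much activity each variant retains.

Plan a recording of at least three hours, however quickly the unmodified enzyme acts. A weakened endolysin can leave turbidity almost unchanged for an hour or more before producing a steep fall, and its eventual killing may approach that of wild type. A quarter-hour assay would discard such a variant as dead.

**Preparation.** Adjust the cells to an optical density (OD) near 0.6. Use one concentration for all proteins, as dilution itself lengthens the lag. Set up wells with and without 10 mM dithiothreitol (DTT), including cells without enzyme in both buffers.

**Recording.** Measure once a minute and shake briefly at five-minute intervals. Sample the opening minutes more densely if the fastest reaction yields too few points. Continue past three hours whenever a trace has yet to settle.

**Fitting.** Correct each trace for the turbidity lost by its control, then fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the initial and final levels, t0 is the halfway time, and τ governs the breadth of the fall. Tabulate two results for every protein, including wild type:

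- The lag, t0 − 2τ, describes how long lysis takes to begin.
- The maximal rate, (A1 − A2)/(4τ), describes how fast it then proceeds.

Incomplete curves give unreliable fits. Where the fall begins at once, measure its steepest slope directly and list the lag as unresolved. Where nothing happens, state the dose and observation time.

**Verification.** Check differences in final OD against the raw data, since the correction can introduce them. Plate treated and control suspensions at roughly one and three hours, as a late count alone conceals a delay. Interpret rescue by DTT cautiously. Its presence can alter the lag even of a pre-reduced enzyme, so rescue does not establish oxidation.

**Scope.** Some endolysin mutants have no long lag, and the three-hour recommendation derives from limited work on a single enzyme. Once the slowest variant has been followed to completion, its finishing time can guide later assays.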